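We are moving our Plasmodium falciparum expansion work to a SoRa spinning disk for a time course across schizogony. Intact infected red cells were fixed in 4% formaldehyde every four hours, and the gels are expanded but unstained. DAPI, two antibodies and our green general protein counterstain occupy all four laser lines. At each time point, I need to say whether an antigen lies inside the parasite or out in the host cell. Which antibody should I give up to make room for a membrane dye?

You can probably keep both. Use DyLight 488 NHS ester as the green counterstain, and dilute it in PBS containing 3% bovine serum albumin (BSA). People normally omit BSA because its amines compete for the ester, but in plain PBS the dye emphasises dense structures such as rhoptries. With BSA, it outlines the red cell membrane, parasite plasma membrane and nuclear envelope. This is decided during staining, before the gel reaches any microscope.

After blocking, primary antibodies and washes, incubate the gels with 10 µg/mL dye, secondaries and DAPI, all in 3% BSA/PBS, for 2.5 hours at room temperature in the dark. The earlier block cannot replace BSA in this mixture. Wash three times for 10 minutes in PBS with Tween-20, re-expand in water and image at 0.2–0.3 µm steps. Then score your antigen against the parasite outline.

The evidence is limited and the mechanism unknown, so avoid calling this a lipid stain. First try both diluents on halves of one gel, and confirm that your spinning disk resolves the boundaries in single slices.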